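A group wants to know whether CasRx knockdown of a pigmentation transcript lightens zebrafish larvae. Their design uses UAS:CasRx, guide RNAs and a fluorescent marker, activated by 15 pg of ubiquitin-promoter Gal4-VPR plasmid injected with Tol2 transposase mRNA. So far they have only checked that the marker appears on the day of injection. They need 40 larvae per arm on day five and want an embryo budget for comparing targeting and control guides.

A larva contributes a pigment measurement only if it stays healthy and expresses the system. Let s be the fraction healthy on day five, and r the fraction of those that are marker-positive. Injecting N embryos yields N × s × r usable larvae, so each arm requires N = 40/(s × r), plus a margin.

Early fluorescence does not measure s. Integration sustains driver production, and ubiquitous Gal4-VPR at this dose pushes s toward zero, making N impractically large. Survival probably also selects for low expression. The remaining larvae could then have too little CasRx, and their normal color would wrongly suggest that the transcript is dispensable. Increasing N leaves that bias intact.

The term to change is therefore s. Replacing Gal4's DNA-binding domain with QF's, while keeping VPR, preserves activation and lets most embryos live. Use QF-VPR with QUAS:CasRx in both arms. Estimate s × r locally at 1, 3, 7.5 and 15 pg, with transposase, and calculate N at a tolerated dose. Confirm transcript depletion in the survivors before interpreting their pigmentation.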